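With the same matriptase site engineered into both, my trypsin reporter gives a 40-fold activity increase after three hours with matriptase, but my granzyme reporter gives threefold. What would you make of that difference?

I wouldn't conclude yet that matriptase cuts the granzyme reporter less well. My first guess is that trypsin amplifies its own signal. Matriptase sites normally have arginine at the cleavage position, so newly released trypsin can activate more reporter. Granzyme B, if that is yours, cuts after aspartate and cannot do this, and even A or K is unlikely to match trypsin.

The most useful experiment is to sample both reporters at 0, 15, 30, 60 and 180 minutes and at 24 hours, measuring raw rates and cleavage on a reducing gel or tag blot. Include each reporter alone, substrate alone and matriptase with substrate, since matriptase hydrolyzes many trypsin substrates and could inflate the 40-fold figure. I'd read the results this way:

1. Trypsin activity that lags and then accelerates points to amplification. Confirm it by seeding the precursor with a trace of active trypsin. The granzyme reporter may then be fine and simply need more time or matriptase.

2. High activity in untreated granzyme means background is compressing the ratio. If a third is already active, threefold is the ceiling. Harvest earlier or add an ion exchange step to remove activated material and contaminating proteases. If substrate alone is responsible, subtract that blank.

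3. Little granzyme cleavage suggests poor presentation of the site, since the downstream residues and surrounding structure differ between reporters. If the granzyme lacks trypsinogen's acidic propeptide segment (DDDDK), try adding it just upstream of the site, especially if yield was also low. It can improve granzyme B's expression and activity after activation, possibly through folding or site presentation, though it also lets enterokinase activate the reporter. The benefit is uncertain with your site, so compare yield and activity per milligram with and without it. You can also try a short flexible spacer upstream, leaving the mature N terminus untouched.

4. Good cleavage with little activity suggests a poor substrate, misfolding or the wrong N terminus. Compare with an equal amount of commercial active granzyme, and check that cleavage exposes the native isoleucine with no extra residues.

For a fair comparison, express each signal as a fraction of that reporter's fully activated rate. If you just need sensitive detection, use the trypsin version. For measuring cleavage kinetics, a granzyme reporter without feedback is easier to interpret and worth improving.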